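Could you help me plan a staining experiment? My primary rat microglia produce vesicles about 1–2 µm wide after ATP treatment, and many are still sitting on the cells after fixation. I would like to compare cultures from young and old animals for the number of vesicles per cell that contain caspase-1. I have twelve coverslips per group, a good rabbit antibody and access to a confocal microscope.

Most people would reach for 0.1% Triton X-100, but that risks clearing away the objects you want to count. Fixed macrophages can shed their attached vesicles at only 0.004% Triton with 0.01% SDS. The gentler recipe below comes from one macrophage line, so pilot it on your microglia.

1. Fix with 4% paraformaldehyde at 37 °C for 45 minutes, rinse, and count vesicles per cell in transmitted light.
2. Apply 0.0015% SDS and 0.0006% Triton in PBS at room temperature for 8 minutes.
3. Wash just once, running PBS slowly down the well wall.
4. Block in 5% serum and give each antibody an hour, using no further detergent.
5. Look for internal signal above no-detergent and isotype controls. If it is faint, increase the detergents slightly, remembering that about sevenfold more can detach vesicles.
6. Recount in transmitted light and divide by your first count to get retention for each age.

Be prepared for about half to go missing anyway. Process both ages identically, and present your confocal counts as underestimates, with retention beside them.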